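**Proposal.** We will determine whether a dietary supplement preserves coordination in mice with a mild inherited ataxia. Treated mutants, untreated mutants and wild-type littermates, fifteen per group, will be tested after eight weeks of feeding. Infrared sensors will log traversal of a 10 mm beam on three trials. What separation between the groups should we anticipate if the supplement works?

**Review.** Observer bias is the standard objection to a treatment study, but automatic timing answers it. My concern is that the endpoint rewards success by any method. Where a spare mechanism maintains performance, both losing and rescuing the main one can go unseen. Fly memory neurons carrying an introduced sodium channel, for example, can show normal axonal calcium responses when they have almost stopped firing, probably because slower voltage changes admit calcium instead.

Traversal time may be just as loosely tied to walking. If untreated mutants drag themselves across while treated ones step properly, all three groups could tie, and a useful supplement would be discarded.

Crawling in mildly ataxic mice can be about as fast as normal walking. The literature is inconsistent, so please compare the two styles' times in this line, on the same beam. Film trials at 12, 10, 8 and 6 mm, since a benefit might be visible only at intermediate diameters or only at the smallest. Have a blinded scorer assign each to walk, crawl or fail. Make walked trials over attempted trials a main outcome, and report times and slips by style at every diameter.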